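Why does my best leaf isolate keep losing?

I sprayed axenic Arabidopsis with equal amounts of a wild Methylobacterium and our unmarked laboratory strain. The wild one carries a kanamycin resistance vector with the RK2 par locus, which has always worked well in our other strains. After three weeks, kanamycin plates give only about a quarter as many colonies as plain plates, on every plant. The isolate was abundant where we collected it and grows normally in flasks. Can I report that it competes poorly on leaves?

Best answer: First find out who the sensitive colonies are. If the strains tied and half your isolate's cells dropped the vector, you would see exactly that quarter, however many plants you sampled. Some wild rhizobia shed par-stabilised plasmids that are stable in reference strains. I cannot say whether your Methylobacterium does, but you can check.

Passage it alone without kanamycin for about 20 generations, and also spray it alone onto plants for three weeks. Spread both samples on plain agar, then patch at least 100 colonies apiece onto kanamycin. The resistant fraction from leaves, r, is the one to trust. If it is near 100%, your counts stand.

Otherwise, run strain-specific PCR on sensitive colonies from mixed plants and reassign them. Without PCR, estimate the isolate as resistant count divided by r, and only then subtract to get its rival. Put the corrected starting share p₀ and final share p into [p/(1−p)]/[p₀/(1−p₀)]. An index still clearly below one supports a real disadvantage. If loss is heavy, repeat with a chromosomal tag checked against the untagged parent.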